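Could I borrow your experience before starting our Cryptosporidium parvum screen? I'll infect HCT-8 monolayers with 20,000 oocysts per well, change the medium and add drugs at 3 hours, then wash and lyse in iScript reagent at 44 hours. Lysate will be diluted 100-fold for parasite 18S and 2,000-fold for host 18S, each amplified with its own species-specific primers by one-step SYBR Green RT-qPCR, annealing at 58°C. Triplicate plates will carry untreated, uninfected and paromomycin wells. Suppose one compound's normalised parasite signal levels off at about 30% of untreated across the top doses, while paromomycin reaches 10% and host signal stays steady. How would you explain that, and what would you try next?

My first reading is that the compound really does inhibit the parasite, but only partly, with a maximum effect of about 70%. What would undo that is a floor in the assay. Leftover oocysts, or host RNA amplifying with the parasite primers, could give a signal that no drug can remove. But that background would be in the paromomycin wells too, and they reach 10% on the same plates. So the floor is at most about 10%, too low to explain your plateau, and the uninfected wells will show any host contribution directly. Steady host signal also argues against monolayer loss or a shifting denominator.

Why would it level off, then? By 3 hours the parasites have already invaded. A compound that acts slowly, or blocks a later step such as egress or reinvasion, would let them grow and accumulate rRNA before they stall. Alternatively, it may reach its solubility limit, so the top doses all deliver the same exposure.

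I'd first check for precipitate and measure dissolved compound in the medium. Then I'd sample at roughly 3, 12, 24 and 44 hours, vary the time of addition, and stain parallel wells to see which stages remain. A washout would show whether they resume growing.

The straightforward reading holds: this is real, incomplete inhibition under your conditions, and the compound is worth following up.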